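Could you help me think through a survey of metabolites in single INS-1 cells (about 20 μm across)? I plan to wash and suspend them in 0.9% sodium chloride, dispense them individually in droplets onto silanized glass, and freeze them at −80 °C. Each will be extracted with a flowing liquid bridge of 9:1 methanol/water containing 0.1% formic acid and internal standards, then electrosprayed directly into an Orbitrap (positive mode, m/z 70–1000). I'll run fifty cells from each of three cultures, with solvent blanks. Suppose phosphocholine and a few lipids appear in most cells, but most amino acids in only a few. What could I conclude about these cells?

The saline is the problem here, because it stays on the glass with each cell and will dissolve into the liquid bridge. A 20 μm cell holds about 4 pL, so an amino acid at 1–10 mM amounts to roughly 4–40 fmol. Even a 1 nL droplet of 0.9% NaCl carries about 150 pmol of salt, thousands of times more. With no separation, both reach the electrospray together, suppressing ionization, producing sodium chloride and formate clusters, and splitting analytes among sodium adducts.

Phosphocholine and phosphatidylcholines are abundant and ionize readily, so they tend to survive these conditions while amino acids drop below detection. Your pattern is therefore what salt interference would produce even in identical cells. You could conclude that those detected compounds are present, but not that most cells lack amino acids or that the few positive ones form a metabolic subpopulation. Every living cell contains amino acids, and the positives may simply be larger cells or smaller droplets.

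Solvent blanks contain no salt and will miss this. Internal standards can reveal suppression, so look for dips as each spot dissolves, but they cannot recover undetected signals.

Before running all 150 cells, switch to a brief, cold wash and suspension in a volatile, roughly isotonic salt, such as 140–150 mM ammonium formate. Check that cells stay intact, include cell-free droplets of the final suspension fluid, and compare amino acid standards spotted in each solution.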